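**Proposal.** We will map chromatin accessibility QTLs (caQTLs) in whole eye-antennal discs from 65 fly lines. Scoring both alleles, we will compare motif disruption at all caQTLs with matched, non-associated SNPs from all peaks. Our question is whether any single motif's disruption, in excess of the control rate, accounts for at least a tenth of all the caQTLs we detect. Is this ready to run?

**Review.** I paused over the use of one statistic for a tissue of many cell types. An effect limited to a small part fades when averaged with the rest, which misleads whenever that part is what you care about. In a search for cell-specific factors, pooling loses motifs, and one must test caQTLs and controls within each cell type's accessible regions.

Such motifs may well go unnoticed here. However, your threshold is a share of all detected caQTLs. A motif altered by forty variants among thousands falls far below a tenth, however striking its enrichment in one cell type. The other caQTLs belong in your denominator by definition.

Go ahead with the pooled comparison, and report each motif's excess over controls, with its confidence interval, against your threshold.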